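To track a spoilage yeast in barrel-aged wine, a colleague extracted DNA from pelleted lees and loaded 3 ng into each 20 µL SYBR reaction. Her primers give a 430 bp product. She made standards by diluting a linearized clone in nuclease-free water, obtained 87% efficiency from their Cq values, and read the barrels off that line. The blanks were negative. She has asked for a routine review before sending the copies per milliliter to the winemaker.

Hold the report, because these counts could be severalfold high. A 430 bp target may amplify sluggishly in standards containing hardly any DNA, and the 87% figure cannot show whether they kept pace with the lees. She should load the unsubtracted traces into LinRegPCR and compare wells using percent efficiency = 100 × (10^slope − 1), with slope taken from log10 fluorescence during exponential growth. She should then repeat the plate with non-target DNA throughout the master mix, at 1 ng per reaction (0.05 ng/µL). This remedy is not widely tested, so she must confirm that the efficiencies converge.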